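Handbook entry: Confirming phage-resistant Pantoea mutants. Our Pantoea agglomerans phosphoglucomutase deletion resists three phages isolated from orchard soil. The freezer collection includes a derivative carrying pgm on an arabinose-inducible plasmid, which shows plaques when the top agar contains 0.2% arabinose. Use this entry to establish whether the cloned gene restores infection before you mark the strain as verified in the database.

1. Plate wild type, empty-vector mutant and complemented mutant with and without arabinose, because the sugar alone can restore infection, even without a known bypass or measurable polysaccharide recovery.
2. Titer every phage on every lawn, since phages can respond differently. Divide by the wild-type titer on matching medium.
3. Read the empty-vector mutant on arabinose first, because it shows the sugar's contribution. Credit pgm only with sensitivity beyond that.
4. If both mutant strains are equally sensitive, repeat with a non-sugar inducer, because this test cannot establish complementation.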